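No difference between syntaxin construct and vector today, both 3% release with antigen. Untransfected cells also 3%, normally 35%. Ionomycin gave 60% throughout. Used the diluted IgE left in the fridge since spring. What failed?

The old diluted IgE is almost certainly what failed, leaving the cells unsensitized. Untransfected cells dropped too, so transfection isn't responsible, and 60% release with ionomycin shows that the granules, calcium-triggered fusion and assay all work. Dilute antibody loses activity over months in the fridge through adsorption, aggregation or contamination. Today's run therefore says nothing about the syntaxin's effect on antigen-driven release.

Before spending another transfection, run one plate of untransfected cells. Assuming the usual RBL and anti-DNP system, sensitize overnight with freshly diluted stock IgE at 0.5 µg/mL, alongside the old dilution and no IgE. Wash twice, then stimulate for 30 to 60 minutes at 37 °C with 10, 100 and 1,000 ng/mL DNP-albumin in calcium-containing buffer. Compare fresh antigen with today's batch, and include buffer-only, ionomycin and total lysis wells.

- If fresh IgE restores about 35% release with either antigen, discard the old dilution and repeat the experiment.
- If only fresh antigen works, today's batch was degraded or misdiluted. Replace it and use the titration to set the dose, since both too little and too much reduce release.
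- If nothing works except ionomycin, check IgE binding by flow with a fluorescent anti-IgE. Poor binding points to bad stock IgE or receptor loss, so try another lot and an early-passage vial. Good binding points to the antigen stock or early signalling, and release after crosslinking with anti-IgE would pin it on the antigen.

Thawing that vial now saves a week if the cells turn out to be at fault. For the syntaxin repeat, include a submaximal antigen dose, where a modest effect is easier to see. The equal ionomycin responses hint that any effect on fusion is small or masked by untransfected cells, so check transfection efficiency too. If only about half are positive in electroporated RBL-2H3 cells and both plasmids carry neomycin resistance, 0.6 mg/mL G418 from 24 to 48 hours can enrich the transfectants. Start with twice the cells, select construct and vector alike, and assay equal numbers of washed, live survivors. Sensitivity varies, so first check enrichment by flow using an EGFP plasmid with the same resistance.

From now on, keep the IgE concentrated in small aliquots, stored as the supplier recommends, and dilute it on the day of use.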